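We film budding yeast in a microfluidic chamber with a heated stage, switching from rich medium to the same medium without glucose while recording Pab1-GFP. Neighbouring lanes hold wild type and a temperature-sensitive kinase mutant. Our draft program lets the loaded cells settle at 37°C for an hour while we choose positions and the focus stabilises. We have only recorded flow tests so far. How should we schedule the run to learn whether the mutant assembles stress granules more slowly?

Move the settling period to 25°C. An hour on a 37°C stage can inhibit granule assembly in both lanes, leaving you little response in which to see a delay.

Choose positions while the cells are cool. Then bring the chamber rapidly to 37°C with prewarmed glucose medium flowing, verify the temperature at the cells, and hold for about 10 minutes. Switch to warm glucose-free medium and film from that moment, comparing lanes at 10 minutes. Include fed lanes and a run kept at 25°C.

These timings rest on one laboratory's work, so first try wild type on your chip with holds of 0, 10, 20, 30 and 60 minutes. Subtract the fed percentage of cells with foci from the starved percentage, and use a hold that keeps this difference near its unheated value.

Faint responses call for less heat. A longer movie is no remedy, as granules can be dispersing by half an hour. Should the mutant keep pace with wild type, try an hour at 33°C, and confirm kinase inactivation before ruling out a role.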